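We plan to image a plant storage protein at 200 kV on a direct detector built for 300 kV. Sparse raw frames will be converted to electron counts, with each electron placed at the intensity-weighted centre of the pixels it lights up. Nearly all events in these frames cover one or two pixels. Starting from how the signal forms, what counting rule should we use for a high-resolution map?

An electron enters at position x and leaves charges q_i in pixels at positions x_i. Its centroid is c = Σq_i x_i / Σq_i. If we assume that the charge falls roughly symmetrically about the entry point, c estimates x.

Now suppose that a fraction f of the charge is instead centred at x + d. Then c ≈ (1 − f)x + f(x + d) = x + fd, so even weak charge matters if it lies far enough away.

Stray charge from backscatter is the likely reason that centroids lose resolution for events of five or more pixels when a 300 kV detector runs at 120–200 kV. Where such events are common, the remedy is to add 1/N to each of their N pixels.

The image, however, is a sum of one count per electron, so changing that rule affects only the share of counts belonging to large events. Here nearly every event covers one or two pixels, and that share is negligible.

Threshold the gain-corrected frames, group connected pixels, and place every event at its sub-pixel centroid as planned.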